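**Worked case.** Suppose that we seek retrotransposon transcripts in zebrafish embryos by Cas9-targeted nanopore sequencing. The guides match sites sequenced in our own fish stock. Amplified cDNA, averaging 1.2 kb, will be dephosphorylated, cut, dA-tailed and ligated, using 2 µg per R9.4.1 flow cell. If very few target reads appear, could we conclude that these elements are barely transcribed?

Strain differences at the guide sites are the obvious worry, but those sites are known in these very fish.

Less secure is the assumption that damaging one part of a reactive site makes it inert. A weakened reaction can still be substantial when its participants are concentrated. A protein motif mutated so that it no longer pairs normally, for instance, can still block its binding site when tethered beside it, probably because the tether keeps its local concentration so high.

Here the weakened participants are cDNA ends. Their amount in picomoles is roughly 3 × micrograms ÷ kilobases, or 5 pmol, twenty-five times that in an equal mass of 30 kb DNA. Each keeps a 3′ hydroxyl, which probably joins one adapter strand and creates a product that occupies a pore without being read. With human cDNA, over half the pores show adapter, and fish cDNA should behave similarly. A crowded flow cell could thus be mistaken for transcriptional silence.

The conclusion is unsafe because dephosphorylation alone does not inactivate amplified cDNA. Before that step, incubate the sample with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ for two hours at 37 °C, then heat-inactivate and purify. After cutting, remove Cas9 with a thermolabile protease, which raises yield about fourfold in human libraries, and inactivate it before tailing. Interpret low counts only after confirming that adapter occupancy is near zero in the first half hour.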